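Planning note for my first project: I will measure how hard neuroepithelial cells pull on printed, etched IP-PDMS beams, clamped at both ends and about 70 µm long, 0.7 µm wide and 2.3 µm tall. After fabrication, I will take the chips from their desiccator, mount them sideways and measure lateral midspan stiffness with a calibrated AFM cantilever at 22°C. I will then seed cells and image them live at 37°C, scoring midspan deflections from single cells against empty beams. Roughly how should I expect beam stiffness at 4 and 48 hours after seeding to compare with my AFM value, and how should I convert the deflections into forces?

Your AFM value describes a dry beam at 22°C, so it transfers only if warm medium leaves the mechanics unchanged. Warming by 15°C changes an ideal rubber's modulus by only about 5%, and a thin, soft protein coat should add little. Bulk PDMS also absorbs little water, although an etched, acrylate-crosslinked resin may absorb more.

However, a beam clamped at both ends is very sensitive to axial strain. Its lateral buckling strain is about (π²/3)(w/L)², which for your dimensions is only 0.03%. Assuming a silicone-like expansion coefficient, warming alone lengthens the free material by roughly 0.3 to 0.5%, and swelling would add to that. Fabrication shrinkage probably leaves the beams under tension, which could supply much of the stiffness you measure dry. Relaxing that tension could soften them severalfold while they still look straight, or even buckle them, depending on the initial strain and how the supports move. Empty beams would change in the same way, so comparing against them would not reveal the error in force.

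Heat and water should penetrate such thin beams well before 4 hours. I would therefore expect them to be softer than your AFM value by then, and similar or softer still at 48 hours as the etched surface ages. That direction rests on my guess about prestress, and leaching could push the other way, so no reliable correction factor follows.

The dry calibration thus carries a substantial risk of overstating forces and of making material drift look like a change in the cells. Measure cell-free beams from the same batch, identically coated, by AFM in medium at 37°C after 4 and 48 hours of immersion, covering the deflections your cells produce. For midspan loads, use F = kδ with the matching wet stiffness where the response is linear, and read force directly from the measured curve as deflections approach the beam width and stretching stiffens the response.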